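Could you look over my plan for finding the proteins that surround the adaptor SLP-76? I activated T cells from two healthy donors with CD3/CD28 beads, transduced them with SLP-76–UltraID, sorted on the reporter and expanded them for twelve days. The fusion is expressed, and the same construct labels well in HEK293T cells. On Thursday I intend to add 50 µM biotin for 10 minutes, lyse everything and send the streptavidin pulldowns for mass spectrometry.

Change Thursday's labeling to 500 µM biotin for 16 hours at 37°C. The pulse that works in HEK293T cells can leave no detectable label in expanded primary T cells, so you could spend your whole harvest on background. Leave the cells in their usual medium beforehand, since withdrawing biotin can stress them.

The higher setting rests on limited evidence, so try it on a small portion first.

1. Compare 50 and 500 µM, each for 2 and 16 hours, using an aqueous stock.
2. Treat untransduced cells and a GFP–UltraID control alike, at the same activation state, and give every group a sample without added biotin.
3. Wash well before lysis, because leftover biotin occupies streptavidin beads.
4. On a streptavidin blot, find the lowest dose and shortest time at which SLP-76–UltraID clearly exceeds its unsupplemented lane and looks different from the GFP fusion.
5. Confirm that viability, CD69 and cytokine production are unaffected.

Then scale up, and check that known partners such as GADS are enriched in both donors.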